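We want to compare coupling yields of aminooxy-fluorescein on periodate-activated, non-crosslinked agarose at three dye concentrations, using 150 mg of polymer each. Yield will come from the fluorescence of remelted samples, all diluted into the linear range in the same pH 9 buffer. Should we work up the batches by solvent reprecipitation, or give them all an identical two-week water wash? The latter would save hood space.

Fluorescein's sensitivity to pH is what most people would query, but your common buffer takes care of that.

What concerns me is that the readout can't distinguish product from leftover reagent, so the separation decides the answer. When a material is slow to surrender unreacted molecules, they get counted as having reacted. Identical washing doesn't cancel the error, because samples that start with more may finish with more.

Agarose probably retains fluorescein within its hydrogen-bonded network, and after about two weeks in water, something approaching half the signal may still be mobile. Your yields would be inflated, most likely by the greatest amount at the highest concentration. You could conclude that extra dye improves coupling when the few reactive chain ends were already full.

Use the hood. Rinse each batch with water, acetone and a little DMSO, then dissolve it completely in 20 mL DMSO, which takes about 90 minutes. Add acetone until precipitation stops, filter, rinse and soak overnight in 200 mL acetone. Rinse with water and acetone and dry for two days, protected from light. Unlike water washing, this leaves no detectable mobile dye.

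Confirm that in each batch by fluorescence recovery after photobleaching, whatever the filtrates look like. Cast a 1.5% gel, follow several bleached spots for 500 seconds and one for 1–2 hours, and repurify any batch that recovers before calculating its yield.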